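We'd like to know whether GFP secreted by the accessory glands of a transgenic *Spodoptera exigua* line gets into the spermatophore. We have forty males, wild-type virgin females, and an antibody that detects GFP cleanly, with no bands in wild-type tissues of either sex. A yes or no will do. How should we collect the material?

Most people would worry about moth tissue's own fluorescence, but you are using a specific antibody, so that won't affect you.

Your job does resemble those where a component is traced to its maker after contact with a second possible source. In a survey of native proteins, female secretions can be mistaken for the male's. That is the reason for separating pairs at five minutes and letting him complete the spermatophore externally, where cleavage still occurs, evidently through male proteases.

Such confusion requires that the female can make the thing detected. Yours have no GFP gene, so any GFP must come from him. Let the pairs mate normally, dissect out the spermatophores when they part, and rinse and freeze them. Then extract and blot as usual, with transgenic glands as your positive control.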